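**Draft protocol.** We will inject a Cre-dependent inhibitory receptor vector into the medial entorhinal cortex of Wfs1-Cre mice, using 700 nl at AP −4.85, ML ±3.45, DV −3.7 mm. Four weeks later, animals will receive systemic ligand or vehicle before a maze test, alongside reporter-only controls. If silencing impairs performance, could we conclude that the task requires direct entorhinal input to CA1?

**Comments.** The inference equates expressing a gene with belonging to a single population. Outside the setting where that was established, other cells may qualify and have their effects misassigned. Smooth muscle actin, for example, marks activated fibroblasts in mammalian hearts, but counting it in surgically injured zebrafish hearts credits fibroblasts with unrelated cells.

Your driver might also silence dentate input, exaggerating CA1's importance. When it drives tau at these AP and ML coordinates, Wfs1-Cre alone does not fix the destination: DV −3.3 gives CA1-selective spread, and −3.7 gives dentate spread with weaker CA1 labelling, perhaps through stellate cells. For your receptor this is a suspicion, to be settled before drawing that conclusion.

1. Pilot DV −3.3 and −3.7 with a Cre-dependent reporter, matching your serotype and volume.
2. Co-stain for Wfs1 and reelin, and inspect CA1 stratum lacunosum and the dentate molecular layer for axons.
3. Adopt the depth that spares the dentate, probably −3.3.
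4. Classify placements blind to behaviour, and analyse ventral ones separately.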